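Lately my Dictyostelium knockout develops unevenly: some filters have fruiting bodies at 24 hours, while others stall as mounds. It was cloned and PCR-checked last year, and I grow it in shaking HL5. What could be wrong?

Variation between filters most likely comes from the cells' condition or the plating, which a knockout may tolerate poorly.

- Overgrown cultures develop unreliably, so harvest at 2 to 4 million cells/mL and wash twice in cold phosphate buffer.
- Moisture and density may vary. Spread about 30 million cells per 47 mm filter, remove excess buffer from the pads, and keep them humid at 22°C.
- Long culture allows drift, so thaw an early stock if yours is over a month old, and repeat the PCR.

Plate three filters each of current knockout, fresh thaw and parent together. Uneven parent filters implicate the setup, while recovery after thawing implicates the culture. If both knockouts stall, try non-nutrient agar and an independent clone, and score again at 36 hours, as the delay may be real.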